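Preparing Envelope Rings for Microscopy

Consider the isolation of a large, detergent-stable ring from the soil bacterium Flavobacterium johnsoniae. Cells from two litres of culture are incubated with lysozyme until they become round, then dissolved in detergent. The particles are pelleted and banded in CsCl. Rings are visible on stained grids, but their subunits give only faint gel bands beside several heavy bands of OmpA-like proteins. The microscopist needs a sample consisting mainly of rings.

Digest the wall after detergent has exposed it. Rounded cells can retain peptidoglycan, whose fragments apparently tether OmpA-like proteins into particles that accompany the rings. Lyse with detergent first, clarify, and pellet at 140,000 × g for 40 minutes. Resuspend in buffer containing detergent, 500 mM NaCl, protease inhibitors, 5 mM EDTA and 0.5 mg/mL lysozyme, and incubate for 15 minutes at 37 °C. Pellet again before the gradient, leaving the released proteins in the supernatant. Evidence for this order is limited, so compare both orders on a split sample.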